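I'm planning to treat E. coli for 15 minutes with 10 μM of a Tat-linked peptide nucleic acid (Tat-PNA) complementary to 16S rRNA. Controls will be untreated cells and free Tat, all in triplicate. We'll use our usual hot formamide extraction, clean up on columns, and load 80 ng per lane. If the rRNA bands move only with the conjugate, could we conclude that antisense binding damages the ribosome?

Only one of your samples takes the complete agent into the extraction. Whenever that is so, a difference can arise either in the living cells or during their processing. A control containing part of the agent cannot separate these, since the whole may behave unlike its parts, and replicates will faithfully repeat either effect.

There is a particular reason for caution here. In Salmonella treated with Tat-PNA, hot formamide gives a pronounced shift in 23S and 16S that survives column cleanup. It happens with a scrambled sequence too, yet is absent after lysozyme lysis. It hasn't been reported for free Tat or for the other carriers tested, and its mechanism is unknown. I can only suspect the same in E. coli, but it would give exactly your proposed result, and you would be claiming damage to ribosomes that might be intact.

Add a scrambled Tat-PNA culture, and split each conjugate-treated culture in two. Extract one half with formamide. Lyse the other with 0.5 mg/mL lysozyme in TE, pH 8.0, for 5 minutes at room temperature, then add 3.5 volumes of RLT buffer. Purify both on miRNeasy columns at 60% ethanol, and run equal amounts beside untreated RNA. If the shift appears with the scrambled conjugate and disappears with lysozyme, attribute it to the extraction and use lysozyme from then on.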